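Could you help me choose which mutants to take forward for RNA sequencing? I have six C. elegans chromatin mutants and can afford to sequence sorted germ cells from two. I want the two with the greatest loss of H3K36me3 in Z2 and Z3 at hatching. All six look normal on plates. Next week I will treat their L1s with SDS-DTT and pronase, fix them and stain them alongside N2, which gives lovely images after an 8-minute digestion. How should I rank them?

Digest each strain until it visibly begins to break up, and rank only those preparations. Normal-looking strains can need anything from 7 to 30 minutes in pronase. At your N2 time, a slow strain may exclude antibody, appear to lack H3K36me3 and win a sequencing slot for the wrong reason.

Pilot all seven strains with similar pellets, about 5 µL each. In both the pilot and the real run, examine 1–2 µL from every tube every few minutes. As soon as fragments and single cells, which look like dust at 100×, increase, stop that tube with 900 µL of L-15 containing fetal bovine serum. Note the time, wash and fix. If a strain is still intact at 30 minutes, leave it unranked and try an independently made line.

Confirm that somatic nuclei stain. Within one slice, divide each germ nucleus's mean intensity by that of its nearest somatic nucleus, average per worm, and rank strains on those values. This assumes the mutations spare somatic H3K36me3. The timings come from informal experience, so check whether ratios follow digestion time across one strain's replicates before paying for libraries.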